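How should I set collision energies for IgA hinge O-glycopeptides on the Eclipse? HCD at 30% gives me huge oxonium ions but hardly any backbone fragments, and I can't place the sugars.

Switch to EThcD, since HCD strips O-glycans too readily for any energy to place them reliably. Start with calibrated charge-dependent ETD times and 25% supplemental activation, dropping to 15 to 20% if sugars still fall off.

Keep HCD at about 36%, or stepped 20/30/40%, for peptide identification, and trigger EThcD from m/z 204.087 and 366.140. Prioritise charges of 4+ and above, with Orbitrap detection at 60,000, 200 to 400 ms injection time and a range extending to m/z 4000.

The proline-rich hinge will still leave gaps, because ETD gives no fragments on the N-terminal side of proline. If you can sacrifice sialylation information, sialidase pools the signal into fewer glycoforms. If sites remain ambiguous, follow it with OpeRATOR for shorter peptides, and search with O-Pair for localisation confidence.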